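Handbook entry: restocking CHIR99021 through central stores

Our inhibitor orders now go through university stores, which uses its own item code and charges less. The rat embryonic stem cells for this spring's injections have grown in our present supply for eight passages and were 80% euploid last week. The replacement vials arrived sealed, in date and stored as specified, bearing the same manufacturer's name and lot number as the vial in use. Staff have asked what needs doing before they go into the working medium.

A euploidy figure for rat ES cells applies to the CHIR99021 source in which they were grown. Another maker's product can double aneuploidy or worse in about three passages, despite similar stated purity and healthy growth. Such a change calls for karyotyping split cultures first, and doing so for a new lot is a sensible precaution. Here, the manufacturer and lot are unchanged, so this is material the cells already tolerate. Restock as usual.

1. Enter the manufacturer, lot and arrival date in the reagent log, because the stores code alone will not link a karyotype to its compound.
2. Dissolve the powder in DMSO at the usual stock concentration and freeze small aliquots, which limits repeated thawing.
3. Add it to the working medium at the normal dose when the present supply ends. No parallel culture is needed, since both halves would receive the same product.
4. Keep using last week's euploidy figure for planning, because it was measured in this lot.
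5. Karyotype before injection as always, since chromosome errors also arise during ordinary culture.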